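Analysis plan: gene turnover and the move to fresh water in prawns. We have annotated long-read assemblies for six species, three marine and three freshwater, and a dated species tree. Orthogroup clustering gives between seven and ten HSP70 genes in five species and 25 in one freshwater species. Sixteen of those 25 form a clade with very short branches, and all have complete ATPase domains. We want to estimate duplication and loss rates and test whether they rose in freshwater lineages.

The usual first step would be to fit a birth-death model to these counts. We will check the counts first, because a large integrated DNA virus carrying one host-like HSP70 adds an annotated gene with every insertion. Complete domains, introns and normal read depth would not expose this.

1. We will align the flanks of the sixteen loci. If similarity continues through neighboring genes, we will build a consensus and extend it to both termini, allowing for hundreds of kilobases.
2. We will search it for viral polymerase, capsid and envelope genes using protein profiles.
3. We will map it back and divide total nonoverlapping matched length by consensus length, checking against half the number of element-host junctions. A value near sixteen would be suggestive, but each gene must also lie inside a copy.
4. We will screen all six assemblies, since relatives can carry very different viral loads.

Virus-borne genes and unresolved fragments will be listed separately. Only host copies, checked for allelism, will enter the model. Otherwise, viral insertions could be read as accelerated duplication in fresh water.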